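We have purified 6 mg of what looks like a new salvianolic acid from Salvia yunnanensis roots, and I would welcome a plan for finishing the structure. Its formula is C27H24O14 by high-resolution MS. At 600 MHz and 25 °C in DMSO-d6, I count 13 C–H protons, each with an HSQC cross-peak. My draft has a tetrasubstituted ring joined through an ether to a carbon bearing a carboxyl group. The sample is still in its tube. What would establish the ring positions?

First establish whether that ring really has only two protons. Near such an ether, aromatic and oxymethine resonances can flatten beyond detection without spoiling the remaining spectrum. HSQC confirms the 13 you see, but can miss the same broadened sites.

Begin with the spectrum you have. Subtract 13 and any independently supported OH and COOH protons from 24, leaving the remainder unassigned. Note any meta splitting that lacks a partner.

Then do the experiment that matters most: put a few microlitres of D2O into that tube and repeat the acquisition. Inspect previously empty baseline, and integrate anything new against a sharp one-proton peak. One extra aromatic singlet, however broad, could make your ring trisubstituted.

Should carbons or correlations still be lacking, acquire HSQC and HMBC at roughly 328 K and read the shifts from those maps. Methanol-d4 and acetone-d6 are fallbacks. Experience with these conditions is limited, so judge them by whether your atom count closes.

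Fix the ring positions last, using HMBC, with NOESY if nothing correlates across the ether.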